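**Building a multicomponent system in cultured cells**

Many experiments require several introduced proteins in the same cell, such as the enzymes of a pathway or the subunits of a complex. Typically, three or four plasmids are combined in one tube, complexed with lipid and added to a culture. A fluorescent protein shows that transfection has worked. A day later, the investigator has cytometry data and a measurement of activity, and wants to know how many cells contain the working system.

A single fluorescent protein cannot supply this number. Cells may hold thousands of plasmid copies yet express only some constructs. As a rough guide, expect half of expressing cells to show all of three plasmids, and a third to show all of four. Adding DNA tends to increase toxicity without closing the gap.

The remedy is to label every plasmid with its own reporter, avoiding channels in which the product fluoresces. Where channels are limited, consolidate genes onto fewer plasmids. Compensate using single-plasmid transfections, and place each threshold using a control that receives everything except the plasmid concerned. Then count live singlets that clear every threshold. Use this count to calculate activity per complete cell and to size later experiments, and state the any-positive fraction separately. After sorting, verify purity and compare activity among complete, partial and negative cells.

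The rough proportions above derive from one cell line and one lipid reagent, so measure your own. Better transfection may improve them, while faint reporters can conceal complete cells.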